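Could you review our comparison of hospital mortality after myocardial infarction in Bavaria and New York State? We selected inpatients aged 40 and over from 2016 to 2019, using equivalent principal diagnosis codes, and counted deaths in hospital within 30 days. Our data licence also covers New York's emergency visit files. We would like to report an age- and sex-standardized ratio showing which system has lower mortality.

Billing rules decide whether someone who dies soon after arrival ever becomes an inpatient. In Bavaria that person normally does, but in New York the death may be billed as an outpatient visit. Matching diagnosis codes therefore leaves Bavaria at a disadvantage. Roughly a quarter of hospital infarction deaths fall on the arrival day, so a few absent records can move your ratio appreciably.

1. Confirm each system's billing practice and tabulate deaths by length of stay.
2. Calculate conventional mortality, D/N, from inpatient deaths D and cases N.
3. In the emergency files, count eligible patients who died without admission and had infarction listed first. Call this E, and calculate (D + E)/(N + E) for New York. Do not add onward transfers, who should be inpatients elsewhere, or people sent home, whose infarction was probably ruled out.
4. Standardize both versions by age and sex, with the same transfer rules, and publish both ratios.

As a check, drop all same-day stays from both inpatient files and see whether the ratio resembles the corrected one. Repeat within ST-elevation infarction. A remaining gap does not by itself show better care.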